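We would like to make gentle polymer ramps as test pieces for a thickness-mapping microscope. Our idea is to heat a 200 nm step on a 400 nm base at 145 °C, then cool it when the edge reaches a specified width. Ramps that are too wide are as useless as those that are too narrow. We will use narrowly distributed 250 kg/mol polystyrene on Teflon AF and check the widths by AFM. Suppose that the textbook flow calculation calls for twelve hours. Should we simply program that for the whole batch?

Try four hours on a first piece, because twelve would overshoot. The textbook calculation holds the melt still at the substrate, but polystyrene slips on Teflon AF. Above about 100 kg/mol, its slip length b is roughly 350 nm. Don't take b from dewetting, which would greatly exaggerate it for chains this long.

My starting time comes from the shallow-step speed-up, 1 + 3b/h₀. Your base plus half the step gives h₀ = 500 nm, so the factor is about three.

To refine it, place an identical film on uncoated silicon beside that first piece. Without this reference, you cannot reliably tell slip from a lower viscosity. Model the heights with ∂h/∂t = −(v/3) ∂/∂x[(h³ + 3bh²) ∂³h/∂x³]. The silicon profile, with b = 0, gives v, the ratio of surface tension to viscosity. Hold v and the measured thicknesses constant while fitting b to the ramp, and confirm that late profiles collapse against x/t^(1/4).

Then run the equation forward to your specified width, and program that time for the batch.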